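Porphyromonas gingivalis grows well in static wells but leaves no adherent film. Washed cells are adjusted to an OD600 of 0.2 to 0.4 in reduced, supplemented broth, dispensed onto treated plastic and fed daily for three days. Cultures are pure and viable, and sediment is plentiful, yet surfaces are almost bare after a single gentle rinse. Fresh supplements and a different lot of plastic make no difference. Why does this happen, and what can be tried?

The inoculum is most likely too heavy. P. gingivalis alone on plastic can form less biofilm as starting density rises, possibly because dense cultures exhaust nutrients or settle as loose sediment. Seed gently resuspended late-log cells at OD600 0.01 and replace about three-quarters of the medium daily.

There is no established cutoff and strains may differ, so compare 0.003, 0.01, 0.03, 0.1 and your current density. Stain with 0.1% crystal violet at 48 and 72 hours, including sterile blanks. Pipette rinses slowly down the wall and avoid vacuum aspiration.

Check the strain before starting, because attachment depends heavily on fimbriae. W83 and W50 are encapsulated, poorly fimbriated and weak biofilm formers, whereas ATCC 33277 usually adheres and makes a useful control.

If fewer cells do not help, the plastic may offer too little grip. Coat it with clarified, filter-sterilized saliva for two hours at 37°C, or fibronectin at 10 µg/mL overnight at 4°C, then drain and pre-reduce it. Try tryptic soy broth with yeast extract, hemin and menadione, at full and half strength, comparing coated and bare wells with matching blanks. Feeding can also dislodge a fragile film, so leave some wells untouched for 48 hours.

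If retention stays poor, try poly-L-lysine or saliva-coated hydroxyapatite discs. Where a mixed biofilm is acceptable, a starter layer of Streptococcus gordonii provides a natural anchor.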